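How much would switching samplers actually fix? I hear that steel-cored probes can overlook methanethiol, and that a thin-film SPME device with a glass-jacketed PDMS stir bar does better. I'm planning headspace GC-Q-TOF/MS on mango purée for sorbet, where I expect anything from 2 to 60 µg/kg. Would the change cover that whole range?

The usual first move is a carbon-containing probe, but that too can miss spikes of hundreds of µg/kg. The film and bar measure down to about 5 µg/kg, which covers most of your range without guaranteeing the bottom. Use one of each, at 40 °C for 150 minutes. The improvement varies between labs, so check yours by adding methanethiol alone to your purée at 10 and 100 µg/kg. Make the switch, and report values under 5 µg/kg only after verifying them with comparably low spikes.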